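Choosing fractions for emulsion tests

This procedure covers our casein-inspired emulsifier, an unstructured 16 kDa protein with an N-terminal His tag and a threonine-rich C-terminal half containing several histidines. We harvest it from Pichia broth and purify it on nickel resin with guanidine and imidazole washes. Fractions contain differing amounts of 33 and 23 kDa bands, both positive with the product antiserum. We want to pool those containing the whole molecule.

Pooling the upper band as "intact" could mean testing only part of the emulsifier. A cleaved chain bearing O-mannose can migrate far above 16 kDa, and it may survive nickel washes without a tag.

1. Sketch cuts after exposed lysines and arginines, where yapsins can act. Suspect any cut that separates the tag from the threonines and histidines. Those histidines probably permit binding, although confirming that would take mutation.

2. Probe for tag and product on parallel blots, adding a C-terminally tagged construct if possible, to reveal missing ends. Look for small stained fragments, which might hold the original tag.

3. Before pooling, have both bands read by Edman degradation, allowing for overlapping starts. This directly tests for N-terminal loss. A start leaving 90 residues permits only about 10 kDa of polypeptide, at 110 Da each.

4. Assess glycans by periodic acid–Schiff staining and broad-specificity α-mannosidase with an enzyme-only lane, because PNGase F leaves O-glycans behind.

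5. Repeat the preparation with protease inhibitors, since persistent fragments point to cutting before purification.

6. Label a pool intact only with evidence for both termini. Otherwise, record its apparent mass, reactivity and possible truncation.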